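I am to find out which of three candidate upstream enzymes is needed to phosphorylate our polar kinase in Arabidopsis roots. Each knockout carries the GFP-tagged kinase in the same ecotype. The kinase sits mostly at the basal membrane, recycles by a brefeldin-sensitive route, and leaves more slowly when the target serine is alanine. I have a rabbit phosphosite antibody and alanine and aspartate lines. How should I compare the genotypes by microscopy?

I would be looking for loss of a signal, on the assumption that plentiful protein provides one to lose. But a mark acquired on the way out of a compartment may be almost absent from its residents.

The slow alanine variant points that way. If I measure basal membranes, controls and knockouts could be equally blank, and I might dismiss the right enzyme.

The antibody can miss wild-type kinase at its most abundant site, probably because the phosphorylated molecules pass briefly through the interior. I'll trap them with 10 µM brefeldin A for 30 minutes, alongside solvent controls, and measure internal staining relative to GFP. The alanine line and a knockout lacking the kinase and its epitope-sharing relatives get the same treatment. Any difference will apply to treated roots, since the drug might induce phosphorylation.

First I'll blot wild-type, phosphatase-treated, alanine and aspartate proteins. If the antibody is specific and binds the mimic, that phosphatase-proof epitope may stain membranes where wild type cannot, so I'll try it as my detection control in every batch.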